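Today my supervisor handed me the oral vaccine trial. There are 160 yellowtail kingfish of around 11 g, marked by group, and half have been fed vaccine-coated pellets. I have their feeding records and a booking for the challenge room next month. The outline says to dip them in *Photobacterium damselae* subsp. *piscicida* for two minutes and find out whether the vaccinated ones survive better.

How will the bacteria get in? Healthy kingfish skin seems to stop most of them, so even a 10⁷ CFU/mL dip would probably kill too few controls to reveal protection. I need permission to anesthetize every fish and cut its tail by 1–2 mm just before dipping, which should make losses rise with concentration. That isn't firmly established, so I'll pilot cut against uncut fish, aiming for 60–80% mortality. Both groups can live together afterward, as unhurt fish rarely pick this up from neighbors. My report must say that cutting could hide protection in the skin.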